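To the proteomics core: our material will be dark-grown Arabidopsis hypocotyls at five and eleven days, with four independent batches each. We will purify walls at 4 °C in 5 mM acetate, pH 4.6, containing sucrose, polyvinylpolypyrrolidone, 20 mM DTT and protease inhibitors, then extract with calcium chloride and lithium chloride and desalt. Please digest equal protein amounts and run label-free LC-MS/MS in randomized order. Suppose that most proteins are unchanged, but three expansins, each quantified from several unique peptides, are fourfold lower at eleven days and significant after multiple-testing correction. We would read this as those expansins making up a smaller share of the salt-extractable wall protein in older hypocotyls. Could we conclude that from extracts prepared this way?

Your claim concerns a share of the salt-extractable protein, so the preparation would mislead you mainly if it removed expansins selectively at one age.

The 20 mM DTT deserves a look, because expansins contain disulfide bonds, and reducing them could unfold the proteins or release them into the discarded washes. However, DTT attacks disulfides as a thiolate, and its first pKa is about 9.2. At pH 4.6, only about one molecule in 40,000 is in that form. With the cold slowing the reaction further, little reduction of folded expansins is expected. DTT can also keep cysteine proteases active, but you have inhibitors present at 4 °C, and general degradation would fit poorly with most proteins being unchanged.

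Loss by simple washing is also unlikely, since dilute acidic buffer preserves the ionic binding that the salts later disrupt. Older walls might hold expansins more tightly and release fewer of them. That would matter for a claim about total wall expansin, but your wording already allows for it.

Equal protein loading could lower the expansins' apparent share if the older extracts carried much more intracellular protein. Such dilution would lower the other wall proteins too, whereas in your scenario most hold steady. Several unique peptides per protein make a single modified peptide or confusion among family members an implausible explanation, while independent batches, randomized runs and multiple-testing correction address batch variation, drift and chance.

Given that result, you could conclude that these three expansins make up a smaller share of the salt-extractable wall protein at eleven days. Please prepare the extracts as planned.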